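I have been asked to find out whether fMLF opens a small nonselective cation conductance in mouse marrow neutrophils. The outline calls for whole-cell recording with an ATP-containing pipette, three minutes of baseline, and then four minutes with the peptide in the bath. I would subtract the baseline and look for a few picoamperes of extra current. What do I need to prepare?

The subtraction assumes a steady baseline, and rupturing the patch will deny me one. Dialysed neutrophils develop the "swelling-activated" anion current, which in chloride reaches tens of picoamperes or more near +100 mV within five minutes. I could easily credit that rise to fMLF.

Making the bath slightly hypertonic won't prevent it. Swapping chloride for gluconate only shrinks it, because gluconate is about one-sixth as permeant.

Do I actually need to dialyse? If so, I would use gluconate at normal ionic strength plus 100 µM NPPB, after verifying that my cation current tolerates the drug. That pairing comes from practice, without a controlled comparison behind it. But fMLF acts from outside, so I can use amphotericin perforated patch, where the anion current stays essentially absent.

The price is that NADPH oxidase often switches on spontaneously in this configuration, and fMLF stimulates it too. I'll need an oxidase-inhibited control to separate its depolarising current from my signal.

I'll prepare amphotericin, match the osmolarity of the peptide and control baths, and record with the patch perforated.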